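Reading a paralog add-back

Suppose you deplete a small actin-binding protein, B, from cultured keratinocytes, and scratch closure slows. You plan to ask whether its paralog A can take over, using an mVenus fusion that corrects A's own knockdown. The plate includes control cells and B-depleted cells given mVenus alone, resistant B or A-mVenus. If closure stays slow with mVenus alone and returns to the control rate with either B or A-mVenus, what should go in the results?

1. Check the reference wells. Slow closure with mVenus alone and recovery with B show that the defect can be rescued and that the fluorescent protein does not do it unaided.

2. Note which way the A result went. Extra work is needed when a fusion fails to replace a paralog, because a small actin-binding protein with a large tag can pass self-rescue and still miss a substitution that the untagged protein makes. Here the fusion replaces B, so there is no failure to explain and this conclusion needs no untagged construct.

3. Analyze closure as usual across independent repeats. Compare A-mVenus with the unrescued and B-rescued groups, since these define no recovery and full recovery.

4. Keep the statement to what was tested. Native amounts of A might not suffice, and other readouts or the reverse swap would each need their own test.

5. Accept the positive result. Write that A-mVenus, at the expressed dose, substitutes for B in keratinocyte scratch closure.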